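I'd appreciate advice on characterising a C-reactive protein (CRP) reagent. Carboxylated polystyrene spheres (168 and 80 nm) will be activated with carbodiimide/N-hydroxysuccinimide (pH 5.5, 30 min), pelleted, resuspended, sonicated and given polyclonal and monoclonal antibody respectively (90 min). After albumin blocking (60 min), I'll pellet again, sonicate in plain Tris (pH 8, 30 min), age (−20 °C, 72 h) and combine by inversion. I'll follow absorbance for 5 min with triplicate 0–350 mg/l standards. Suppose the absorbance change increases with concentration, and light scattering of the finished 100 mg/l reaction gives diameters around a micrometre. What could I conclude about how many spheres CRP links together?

Light scattering sizes whatever clusters are present, whenever they formed, so it helps to follow the spheres through. Activation removes stabilising charge, antibody can bridge activated spheres, and pelleting presses them together. These steps could leave some clumps, although they should hardly deform glassy polystyrene. Blocking and the final sonication should disperse most loose ones, so I wouldn't expect coupling to dominate.

The ageing step is more serious. Plain Tris will freeze at −20 °C, and growing ice packs the spheres into narrow channels of concentrated buffer. Without a cryoprotectant, latex commonly aggregates irreversibly. Your last sonication comes before this, and inversion won't undo it. Some large clumps may settle out, while the rest enter the cuvette and dominate the scattering. They still carry antibody, so absorbance can rise with CRP even in a badly clumped reagent.

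A micrometre cluster could hold very roughly tens to a hundred of the large spheres, or many more small ones. However, CRP could have assembled it from single spheres, joined two existing clumps, or added almost nothing to it.

You could therefore conclude that the reagent responds to CRP, but not how many spheres CRP links. Much of that size probably comes from freezing. Measure each sphere preparation before and after ageing, and compare the 0 and 100 mg/l reactions at the same time and dilution. If the blank is already large, remake the reagent and age it at 4 °C. Even then, mixed sphere sizes and intensity weighting will allow only a rough count.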